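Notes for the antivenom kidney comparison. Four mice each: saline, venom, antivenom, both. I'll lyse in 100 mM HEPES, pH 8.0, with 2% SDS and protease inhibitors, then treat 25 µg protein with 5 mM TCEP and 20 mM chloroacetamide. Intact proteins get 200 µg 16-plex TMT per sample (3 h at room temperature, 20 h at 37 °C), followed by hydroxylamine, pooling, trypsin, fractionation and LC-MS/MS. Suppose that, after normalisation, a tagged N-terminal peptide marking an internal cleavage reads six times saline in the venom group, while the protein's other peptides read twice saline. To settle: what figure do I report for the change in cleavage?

Let's put two numbers on the board. The cleavage peptide is up sixfold, and the protein it comes from is up twofold. Twice as much protein, cleaved in the same proportion, would already double that peptide, so we divide six by two.

Now, this kind of N-terminal labelling grew up on fairly clean material such as culture secretomes, and it relies on proteolysis stopping at harvest. We have protease-rich kidney, possibly carrying venom enzymes, and a long warm incubation. Could we be making the cut in the tube? To explain the result, that would have to supply much of the tagged peptide, preferentially in venom samples. With 2% SDS, inhibitors, reduction and alkylation, little activity should survive, and disulfide-rich venom proteases are particularly vulnerable. The TMT reagent also hydrolyses over time, so late cuts would mostly go untagged. Trypsin comes after quenching, so its new ends are untagged as well. We just need the usual SDS removal before digestion.

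The division also relies on the other peptides representing total protein. Because we label intact proteins, those with lysines carry their sample's tag, and they come from both cut and uncut molecules, which is the denominator we want. Injured kidney can contain extra plasma protein or filtered fragments, but that mainly affects where we say the cut happened. If peptides on both sides of the site agree at twofold, selective accumulation of one fragment is unlikely to be driving our ratio.

So we report a threefold increase in cleavage at that site relative to protein abundance, venom versus saline, or about 1.58 on a log2 scale. We calculate it per mouse and show the sixfold peptide and twofold protein changes alongside. It is the relative change in the cleaved share of that protein, and doesn't give the absolute percentage cleaved or identify the protease.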